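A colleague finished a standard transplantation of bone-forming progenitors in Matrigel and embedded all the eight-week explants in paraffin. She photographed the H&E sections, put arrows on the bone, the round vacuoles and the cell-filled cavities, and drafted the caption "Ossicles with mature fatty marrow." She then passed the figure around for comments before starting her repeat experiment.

Undegraded gel can leave vacuoles that pass for adipocytes, and an infiltrate can pass for marrow, so the caption is premature. She should look for perilipin rims in her blocks and freeze tissue from the repeat for Oil Red O, each with similarly handled fat as a control. Positive staining would earn the word "fatty," while two negatives would suggest matrix. Meanwhile, the vacuoles remain unidentified. The cavities merit "marrow-like" once she shows varied blood precursors, megakaryocytes, sinusoids and progenitors that stay after inflammation clears.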